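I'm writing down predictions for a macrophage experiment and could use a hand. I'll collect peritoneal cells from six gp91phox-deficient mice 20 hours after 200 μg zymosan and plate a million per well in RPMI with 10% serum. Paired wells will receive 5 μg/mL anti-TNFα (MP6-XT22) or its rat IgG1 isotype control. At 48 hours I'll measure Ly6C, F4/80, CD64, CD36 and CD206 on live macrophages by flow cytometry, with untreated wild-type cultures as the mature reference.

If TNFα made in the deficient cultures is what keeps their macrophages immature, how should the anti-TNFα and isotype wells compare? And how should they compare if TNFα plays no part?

Let's line up the paired wells. They share the mouse, starting cell mixture, carried-over zymosan, serum and dose of rat IgG1. The antibody's constant region could engage macrophage Fc receptors, but the isotype has the same one at the same concentration, so that effect should cancel. Rat IgG1 also binds mouse CD64 poorly, making interference with that stain unlikely.

What might not cancel is that only anti-TNFα forms immune complexes, which engage Fc receptors more strongly. However, we expect TNFα at roughly nanograms per millilitre or less, against 5 μg/mL antibody. That excess of a monoclonal favours sparse, small complexes, which are unlikely to drive coordinated maturation across five markers.

Our wild-type reference differs in more ways, including oxidase activity and probably neutrophil content. That could affect how complete a rescue looks, but it does not bias the comparison within each deficient mouse.

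If TNFα maintains immaturity, we expect isotype wells to remain Ly6C-high and relatively low in F4/80, CD64, CD36 and CD206. Anti-TNFα wells should lose Ly6C and gain the other four markers, moving towards the wild-type profile, though not necessarily matching it exactly. If TNFα plays no part, we expect the anti-TNFα and isotype wells to look alike, with both remaining immature relative to wild type.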